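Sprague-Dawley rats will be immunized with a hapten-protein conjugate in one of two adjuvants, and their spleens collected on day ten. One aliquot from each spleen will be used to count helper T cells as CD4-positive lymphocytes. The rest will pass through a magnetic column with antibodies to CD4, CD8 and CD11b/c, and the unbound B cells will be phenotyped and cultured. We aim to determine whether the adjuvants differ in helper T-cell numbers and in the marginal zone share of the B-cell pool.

Both endpoints depend on whether marginal zone (MZ) B cells carry CD4 in this material. Most do in young adult LEW rats, but this is not established for Sprague-Dawley or immunized animals. If they do here, they would inflate the T-cell count and could be retained on the column, so we will check before fixing the protocol.

1. Stain unseparated splenocytes from pilot animals given each adjuvant for CD4, CD45RA, HIS57 and TCR. Use the cocktail's CD4 clone, include an isotype control, and exclude dead cells and doublets.

2. Gate MZ cells as CD45RA-positive and HIS57-positive, with no CD4 exclusion. IgM-high, IgD-low is an alternative. Do not rely on high CD1d alone, which also takes in macrophages and dendritic cells.

3. Compare their CD4 signal with the isotype control and with CD4 T cells. If T cells stain but MZ cells do not, repeat with OX-35, unless that was the clone used. If MZ cells are negative with OX-35 too, the original cocktail is probably safe and may be kept.

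4. If MZ cells stain, or the pilot cannot be run, remove anti-CD4 from the cocktail and any dump channel. First try CD3 or TCR to remove T cells, retaining CD11b/c for myeloid cells.

5. Count MZ and follicular cells before and after the column. For each, calculate recovery = absolute output count / absolute input count. High B-cell purity can hide the loss of one subset. If MZ recovery is well below follicular recovery, revise the separation before culturing cells.

6. In every animal, define helper T cells as positive for both TCR and CD4. Multiply their fraction of live singlets by the live cell count per spleen.

7. Calculate the MZ share as MZ cells divided by all B cells in the unseparated aliquot. Compare this share and the helper T-cell count between adjuvants, treating each rat as one observation.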